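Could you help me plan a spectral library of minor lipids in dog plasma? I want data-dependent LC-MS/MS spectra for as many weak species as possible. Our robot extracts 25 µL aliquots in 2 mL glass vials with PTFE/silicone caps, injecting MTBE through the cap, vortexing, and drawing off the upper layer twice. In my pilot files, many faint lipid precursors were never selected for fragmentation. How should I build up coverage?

Replace the extraction septa with plain, unbacked PTFE discs before collecting library spectra. Repeated piercing cracks the facing of your present septa, and vortexing then rinses the silicone with MTBE. The dissolved polysiloxanes can suppress faint lipids and take their fragmentation scans. An exclusion list could recover scans, but it cannot undo suppression.

1. Install a conical, side-port needle (point style 5) along with the discs, because blunt tips can punch out fragments that block the syringe.
2. Add labeled standards before extraction, hold waiting vials near 4°C, and work promptly, since the discs will not reseal.
3. Take blanks with each closure through all the piercing and mixing. Compare the ion series spaced 74.019 Da apart, and look for it among the precursors selected in your pilot.
4. Confirm recovery, linearity, precision, and carryover, then acquire the library from fresh extracts.

Expect polysiloxane signals to fall roughly a hundredfold or more, although the evidence comes from one platform. That figure does not predict how many lipids you will gain, so count your identifications before planning further runs.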